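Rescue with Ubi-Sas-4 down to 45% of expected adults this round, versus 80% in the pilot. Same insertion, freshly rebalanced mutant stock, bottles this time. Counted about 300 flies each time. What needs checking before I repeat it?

I'd suspect the rebalanced stock or bottle conditions, since that gap is too large for sampling noise.

1. Check the stock's markers and your expected ratio. A transgene parent that is now heterozygous would roughly halve rescue, much as you saw.

2. Check crowding and counting time. Rescued flies may compete poorly and emerge late, so score until eclosion ends and look for dead pharates or adults stuck in the food.

3. Confirm that the temperature matched the pilot, since it can affect both transgene levels and survival. Some Ubi transgenes give more protein at 18°C than at 25°C, so if the pilot was cooler, blot for Sas-4 at both temperatures.

For the repeat, cross old and new stocks side by side at the pilot temperature, with about 50 larvae per vial. If both recover, blame the bottle conditions. If only the new stock stays low, test it over a deficiency to bypass any recessive background mutation.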